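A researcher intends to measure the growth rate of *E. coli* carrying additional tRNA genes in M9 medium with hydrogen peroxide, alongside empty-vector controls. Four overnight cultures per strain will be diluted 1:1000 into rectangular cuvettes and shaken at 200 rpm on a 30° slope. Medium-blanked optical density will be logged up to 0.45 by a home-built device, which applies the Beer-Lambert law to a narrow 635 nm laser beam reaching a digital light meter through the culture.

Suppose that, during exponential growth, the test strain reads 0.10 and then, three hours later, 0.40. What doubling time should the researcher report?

Going from 0.10 to 0.40 is two doublings in three hours, so I need to ask whether the readings track biomass and what the cells are doing then.

A cell in the beam scatters light, and a home-built meter may collect more of that forward scatter than a spectrophotometer would. At low density, this mainly multiplies every reading by a constant, which cancels in the ratio. Only curvature matters, and with a narrow beam, a medium blank and readings below 0.45, I expect little. Even a 5% under-reading at the upper point would only move the true answer from 90 to about 87 minutes. The brief passages through red light should not trouble the cell either.

Now I follow that cell from the overnight culture. It is diluted a thousandfold, meets peroxide, probably pauses, and induces its catalase and peroxidase defences. It and its descendants then need roughly five doublings to reach 0.10, consuming peroxide for hours along the way. By the measured interval, most or all of a single starting dose has probably gone. That leaves the arithmetic intact, but it means the cells are likely to have recovered, and a difference in peroxide tolerance may appear mainly as a difference in lag. Meanwhile, shaking on a slope should keep them suspended and adequately aerated at these modest densities, consistent with the stated exponential growth.

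I would report a doubling time of 90 minutes, equivalent to a specific growth rate of about 0.46 per hour. I would describe it as exponential growth between optical densities of 0.10 and 0.40 in M9 initially supplemented with peroxide, and give the time taken to reach 0.10 alongside it when comparing with the empty-vector controls.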